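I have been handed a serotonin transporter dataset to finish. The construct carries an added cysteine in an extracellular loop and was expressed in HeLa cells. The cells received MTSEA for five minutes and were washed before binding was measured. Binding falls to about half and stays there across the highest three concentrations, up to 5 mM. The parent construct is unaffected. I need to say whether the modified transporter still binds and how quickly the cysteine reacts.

Inhibition is the fraction of transporters modified multiplied by the effect on each. With a cytoplasm-facing cysteine, the membrane can keep that fraction low even at millimolar MTSEA, and I would have to titrate detergent first. This cysteine is in an extracellular loop, though, so the reagent reaches it directly. I can go ahead as usual. The plateau and unaffected parent support partial binding by modified protein. I will take the curve's midpoint as the molar IC50 and calculate k = ln(2)/(300 s × IC50).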